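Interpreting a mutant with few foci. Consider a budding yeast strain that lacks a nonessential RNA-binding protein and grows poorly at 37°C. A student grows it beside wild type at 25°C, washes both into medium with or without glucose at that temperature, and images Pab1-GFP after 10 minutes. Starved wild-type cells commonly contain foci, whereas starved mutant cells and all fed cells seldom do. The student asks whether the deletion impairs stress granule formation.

The reading of such an assay depends on what the cells experienced before starvation. When a conditional protein is inactivated by an hour at 37°C, the heating can itself suppress granules, making scarce foci ambiguous. The remedy in that setting is about 10 minutes in prewarmed medium, or an hour at a semi-permissive 33°C.

Although this strain grows poorly when warm, it was grown and assayed at 25°C. Its protein is absent because the gene is deleted, so no shift was used and none is needed. The direct comparison with wild type is appropriate.

Score at least 100 cells per condition in each of three biological replicates, with sample identities concealed. For every replicate, subtract the percentage of fed cells containing foci from the percentage of starved cells containing them. Compare these values between strains, and report the difference with a confidence interval.

A reproducibly smaller response means that the strain is impaired in forming Pab1-GFP granules at 10 minutes. As with any deletion, restoring the gene tests whether its loss is responsible.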